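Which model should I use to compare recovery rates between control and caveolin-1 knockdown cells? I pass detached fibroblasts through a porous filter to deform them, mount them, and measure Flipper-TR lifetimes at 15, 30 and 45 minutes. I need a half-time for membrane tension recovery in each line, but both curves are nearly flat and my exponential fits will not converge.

Get earlier time points by fixing prestained cells at timed intervals after filtration. Recovery may be over before your first image, and no model can retrieve it. Flipper-TR differences can withstand paraformaldehyde, so the moment of fixation becomes your time axis.

Load live cells with 1 µM probe for 40 minutes at 37 °C. Filter them, then fix aliquots immediately and at, say, 1, 2, 5 and 10 minutes, using 4% paraformaldehyde for 15 minutes at room temperature. Wash twice, image equators after a uniform delay, and extract the lifetime carrying most photons from a two-exponential fit.

For each line, identically fix unfiltered cells and an osmotic pair in full-strength and half-strength PBS, catching the latter swollen. The technique is only lightly validated, so if swelling gives no increase, fix sooner or measure live.

Subtract each line's own baseline, since their lipid compositions may differ. If the decline looks exponential, fit Δτ(t) = Δτ0·exp(−kt) and compare ln(2)/k across independent preparations. Call these apparent half-times of the lifetime signal, because fixation is not instantaneous and its signal retention is unknown.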